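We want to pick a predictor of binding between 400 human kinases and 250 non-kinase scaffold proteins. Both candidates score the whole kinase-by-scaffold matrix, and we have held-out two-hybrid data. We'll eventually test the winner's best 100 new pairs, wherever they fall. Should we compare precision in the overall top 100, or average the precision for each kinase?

Pooling a whole matrix makes me ask whether some incidental preference could raise the score. In learning tasks, for example, clinging to an old favourite after rewards change gets counted as exploration. With interaction predictors, the preference to watch is for self-pairs. These are positive so much more often that a model can lead on them while finding few partners, which is why one counts them and compares on and off the diagonal.

That requires a protein to appear on both axes. Your rows are kinases and your columns are not, so no self-pair exists.

Use the overall top 100, since it matches how you'll spend your experiments. Leave out training pairs, calculate precision against the held-out data, and take the better model.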